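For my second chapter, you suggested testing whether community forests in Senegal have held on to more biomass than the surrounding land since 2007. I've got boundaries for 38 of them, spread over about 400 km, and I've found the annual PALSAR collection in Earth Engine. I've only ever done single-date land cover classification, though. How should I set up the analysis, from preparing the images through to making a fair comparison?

Compare biomass change inside each forest with change on matched land nearby, treating the 38 forests as your replicates.

- Use HV for 2007 to 2010 and 2015 onwards. Mask water, layover and shadow with the quality band, convert with dB = 20 log10(DN) − 83, and average to 1 ha cells in linear power.

- Check the date band, because moisture differences between strips can mimic change. Keeping controls in the same strip as their forest cancels much of this, along with the sensor change after 2010. Soil moisture corrections may leave stripes, probably partly because JAXA has already adjusted the strips. If stripes cross your sites, map annual change for every pairing of an early and a late year, find the strip combinations that are local outliers, and downweight those years there in your period means.

- Convert to biomass using local plots or a published African savanna calibration. Without a suitable one, report backscatter change as an index.

- Draw controls from about 2 to 20 km outside each boundary, since displaced cutting can affect the edge. Exclude other reserves, and match on starting biomass, soils and distance to roads, villages and cropland.

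- Calculate change between the 2007 to 2010 mean and a recent three-year mean, subtract the controls' change, and bootstrap the 38 differences for a confidence interval. Treating pixels as replicates would greatly overstate your certainty.

Find out when each forest was established. For those created after 2010, you can check that forest and controls were on similar trends beforehand, which makes the comparison far more convincing. Get the whole workflow running on one forest before scaling up.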